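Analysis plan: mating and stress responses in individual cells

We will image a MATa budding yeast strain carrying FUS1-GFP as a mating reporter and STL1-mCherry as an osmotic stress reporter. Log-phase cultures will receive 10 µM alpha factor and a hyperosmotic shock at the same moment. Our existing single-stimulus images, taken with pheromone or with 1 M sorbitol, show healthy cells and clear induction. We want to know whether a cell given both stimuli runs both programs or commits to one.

**Osmolyte.** The combined treatment will use KCl. Tolerance of sorbitol alone does not predict survival with pheromone present. Roughly a third of cells can be dead after two hours in 1 M sorbitol with this pheromone dose, whereas about 6% is typical in 0.75 M KCl. Dead cells stop making GFP and can fluoresce red, so we would score them as committed to the stress response.

**Treatment.** We will prepare normal-strength synthetic complete medium with 1.5 M KCl (1.12 g per 10 mL) and 20 µM alpha factor. Mixing this 1:1 with culture gives 0.75 M and 10 µM.

**Viability pilot.** Cultures will be untreated or given pheromone, KCl, or both. We will stain samples with 0.01% methylene blue before treatment, at two hours, and at the endpoint. The dead fraction is blue cells divided by total cells, with several hundred counted per condition. If combined-treatment death far exceeds 6% at two hours, the single-stimulus controls will guide which dose we lower. Our milder shock will be 0.5 M KCl.

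**Exclusions.** Dead cells will be removed by a viability criterion independent of GFP and mCherry, and we will report the fraction removed in each condition. An identically treated strain without reporters will reveal spurious fluorescence.

**Outcome.** We will calculate the fraction of living cells expressing both reporters over about three hours. Salt delays mating induction, so an early endpoint could make a late response look absent. Any separate silent or red-only group will be checked for death before interpretation. If we add sorbitol as a non-ionic control, we will analyze only its survivors.

**Limits.** The expected death rates rest on one strain background, and the mechanism is unknown. We will repeat the pilot if the strain, dose, salt, or order of addition changes.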